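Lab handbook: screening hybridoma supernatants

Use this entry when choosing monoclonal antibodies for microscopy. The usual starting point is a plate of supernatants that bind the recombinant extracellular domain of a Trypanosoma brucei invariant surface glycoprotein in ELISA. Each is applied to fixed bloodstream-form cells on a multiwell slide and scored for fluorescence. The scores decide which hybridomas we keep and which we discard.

Each score arises from an antibody both reaching and binding its epitope. Fixation at 37°C apparently cross-links the variant surface glycoprotein (VSG) coat over shorter proteins, so good clones can score blank. Triton leaves those cross-links intact.

1. Dilute cells with five volumes of ice-cold PBS (pH 7.5, 10 mM glucose, 40 mM sucrose). Chilling before fixation matters most, and glucose discourages coat shedding.
2. Spin at 4°C and wash cold to remove serum.
3. Resuspend cold, add an equal volume of ice-cold 6% paraformaldehyde, and leave for 10 minutes at 0°C. This probably locks gaps into the coat.
4. Wash twice to remove fixative, and attach the cells to poly-lysine.
5. Block for an hour in 5% BSA with 0.1 M methylamine to limit background, then stain.
6. Include a proven ISG-70 antibody, because VSG and tubulin can stain even when the target is masked.
7. Before discarding clones, compare cold-fixed and warm-fixed cells at matched exposures. The effect is documented for only two proteins, and antibodies may differ.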